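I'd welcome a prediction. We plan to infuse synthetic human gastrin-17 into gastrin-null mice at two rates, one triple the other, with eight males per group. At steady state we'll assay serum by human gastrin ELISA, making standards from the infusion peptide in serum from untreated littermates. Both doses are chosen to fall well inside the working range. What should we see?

A human kit and mouse samples make me ask whether the detector will meet the form it was built for. When a related molecule lacks the recognised feature, it reads low and real differences can disappear. That is one possible reason why a human ELISA can miss high gastrin in mice.

But there has to be a second form to miss, and your animals make no gastrin of their own. You are measuring the human peptide against itself, in matching serum, at concentrations that the kit covers.

Expect the higher rate to give roughly three times the concentration, provided that clearance stays proportional to concentration. Run your usual duplicates, blanks and standards, read the samples from the curve, and compare the groups as planned. The human ELISA suits this job.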